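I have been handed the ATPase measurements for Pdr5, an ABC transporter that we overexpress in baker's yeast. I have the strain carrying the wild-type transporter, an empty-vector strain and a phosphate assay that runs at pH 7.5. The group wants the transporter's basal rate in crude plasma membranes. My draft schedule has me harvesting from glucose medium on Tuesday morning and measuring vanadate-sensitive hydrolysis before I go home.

Fresh membranes from glucose-fed cells will be full of active Pma1, and vanadate inhibits that proton pump as well as Pdr5. My schedule would therefore count both enzymes together.

Here I want the handling that ruins a Pma1 assay. Starvation takes away about 80% of its activity and frozen storage about half, even in glycerol, so the combination can push it below detection.

I will hold both strains in ice-cold water for an hour, prepare membranes, store them in 20% glycerol at −20 °C for about a week and thaw them once. Then I will subtract the empty-vector rate from the Pdr5 rate. The control may still respond to vanadate, but that can be entirely oligomycin-sensitive background. To check for surviving Pma1, I will subtract its response to 40 µM oligomycin from its response to 400 µM vanadate.

Pdr5 could itself lose up to half its activity, so storage times must match. The evidence for this suppression is narrow, and I will confirm it against fresh, unstarved control membranes.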